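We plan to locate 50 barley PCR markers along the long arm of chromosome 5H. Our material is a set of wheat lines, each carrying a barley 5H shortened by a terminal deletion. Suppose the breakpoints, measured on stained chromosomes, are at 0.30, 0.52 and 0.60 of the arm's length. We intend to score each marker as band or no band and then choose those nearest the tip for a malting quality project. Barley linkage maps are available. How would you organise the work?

Before scoring the new markers, establish that your lines lose DNA in the order their breakpoints predict. It is tempting to read every band as proximal to the break, but PCR only reports that a sequence is somewhere in the plant.

In bread wheat, deletion line 1AL6, nominally broken at 0.56, retains some markers from the region beyond 0.61 that line 1AL3 lacks. The cause is unsettled, and the same behaviour hasn't been established for barley deletions. The wheat procedure is still the place to start.

1. Choose about 10 markers specific to 5HL with known linkage positions. Spread most of them across the distal region, since that is your target.

2. Run them on all three deletion lines, on wheat carrying intact 5H and on wheat without barley chromatin. Use a line lacking only 5HL, if available, to confirm arm specificity. Amplify a wheat control locus from every wheat-background sample so that poor DNA isn't scored as a deletion.

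3. List each line's losses. Everything missing from the 0.60 line should be missing from the 0.52 line, and everything missing from that should be missing from the 0.30 line.

4. If the lists nest that way, score normally. Presence in all three means centromere to 0.30. Presence in only the 0.52 and 0.60 lines means 0.30–0.52, presence in only the 0.60 line means 0.52–0.60, and absence from all three means distal to 0.60.

5. If a marker reproducibly breaks the order, the pair of lines disagrees, but that alone doesn't identify the faulty one. Compare both with the linkage positions and define bins with the lines that fit. Leave markers unresolved if their placement depends on a band in a doubtful line.

6. Compare the finished bins with barley gene order, looking for broad agreement.

Choose your malting markers from the outermost bin defined by lines that pass this check.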